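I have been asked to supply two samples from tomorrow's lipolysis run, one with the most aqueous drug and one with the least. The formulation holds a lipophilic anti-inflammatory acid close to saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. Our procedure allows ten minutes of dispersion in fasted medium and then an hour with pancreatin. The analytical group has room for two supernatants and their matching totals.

My two draws should sit on either side of the enzyme addition, one just before it and one about 5 minutes after.

I might have expected the oil to withhold drug until digested, but fine droplets survive a benchtop spin and count as aqueous. That makes the undigested dispersion my likely maximum. Early digestion can then push drug into dense oil and precipitate. Some returns over the hour, so the final sample could be far above the minimum.

I will have lipase inhibitor waiting in the second tube. Both samples get 15 minutes at 9,800 g and 37 °C, and I will pipette without touching the oil above the pellet. Unspun portions give me the denominator for 100 × aqueous / total, corrected for enzyme and titrant dilution.

I expect the first value near 100% and the second much lower. This timing rests on one acid and its salts, so if the assays disagree, I will request a series covering dispersion and 5, 10, 15, 30 and 60 minutes.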